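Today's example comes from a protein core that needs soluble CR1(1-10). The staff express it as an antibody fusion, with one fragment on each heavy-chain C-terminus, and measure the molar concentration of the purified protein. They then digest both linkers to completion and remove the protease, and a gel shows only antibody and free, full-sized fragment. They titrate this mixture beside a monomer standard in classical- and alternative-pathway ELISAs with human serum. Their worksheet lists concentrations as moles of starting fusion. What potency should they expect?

They should expect twice the monomer's potency in both assays.

You do have to be careful with this sort of protein. When two CR1(1-10) units stay attached to one antibody, alternative-pathway potency can be about 6 to 12 times the monomer's, while classical potency stays near double. The likely explanation is that one unit binds clustered C3b and holds its partner close to a neighboring C3b. An intact fusion therefore needs a separate expectation for each pathway.

But look at what went into these wells. Both linkers were cut completely, so a fragment that binds C3b brings no partner with it. Each mole of starting fusion has become two moles of ordinary monomer, and we can simply count them.

First, run the digest and the standard on the same plate for each pathway, at the same serum dilution. Extend the titrations far enough to capture both plateaus. Include the parent antibody alone, which should not inhibit.

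Second, fit the curves and read off each IC50, keeping the digest in moles of starting fusion.

Third, divide the standard's IC50 by the digest's IC50. You expect about two in each pathway. If the standard needed 20 nM for half inhibition, you would predict 10 nM for the digest, because that supplies 20 nM of fragment.

Fourth, halve the ratio to get the activity per released fragment, which should be about one. Repeat on independent days to learn how much of any departure is assay noise.

Finally, follow up any departure that persists. If both ratios are low, check for an overestimated concentration, losses during protease removal or inactivation. If both are high, check the concentrations and the condition of the standard. If both sit near two, the fragment is fully active, and the core can go ahead and use it.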